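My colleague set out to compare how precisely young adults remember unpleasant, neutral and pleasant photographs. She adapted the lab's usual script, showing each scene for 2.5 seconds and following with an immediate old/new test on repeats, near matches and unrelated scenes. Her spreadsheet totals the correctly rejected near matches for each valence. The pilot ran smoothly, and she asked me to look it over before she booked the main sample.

The response keys need changing first. Someone can reject a near match (a lure) because they spot the difference or because the original never comes to mind. Her totals combine these events, so forgettable scenes can appear precisely remembered. Neither tighter similarity matching nor confidence ratings would untangle them. I recommend this procedure.

1. Offer "old" for identical scenes, "similar" for scenes resembling a studied one, and "new" for entirely new scenes. Give everyone the same instructions, since interpretations of "similar" vary.
2. Include unrelated scenes (foils) in every valence to provide separate baselines.
3. Compute P(similar | lure) − P(similar | foil) per participant and valence. Make this the primary outcome in a repeated-measures analysis.
4. Score recognition separately as P(old | repeat) − P(old | foil).
5. Report P(new | lure) − P(new | repeat) only for comparison with earlier work. Expect roughly 10–20% with three keys, well below two-key values. It can favor neutral scenes even when the primary outcome favors emotional ones, so it should not count as success.
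6. Tabulate all response proportions. Where lures attract fewer "similar" answers, surplus "old" answers point to confusion and surplus "new" answers to retrieval failure. If repeats are often called similar, that key may be expressing uncertainty.
7. Obtain independent arousal ratings for every image, foils included. Before crediting valence, compare high- and low-arousal halves within each valence, matched on valence ratings.

Support for this approach comes from immediate testing of young adults, and an emotional advantage may not appear at exposures of a second or less. It does not rest on an experimental comparison of the two formats, which she could make by randomly assigning participants to each. Neither index directly measures neural pattern separation. Her original script remains reasonable for standard signal detection measures or for participants who need a simpler task.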